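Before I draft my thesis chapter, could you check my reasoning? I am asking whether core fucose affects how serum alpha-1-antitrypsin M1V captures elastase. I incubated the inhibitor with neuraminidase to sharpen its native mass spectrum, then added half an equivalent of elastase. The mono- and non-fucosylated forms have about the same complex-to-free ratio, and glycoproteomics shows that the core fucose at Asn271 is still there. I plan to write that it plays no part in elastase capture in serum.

Repeat the assay on undigested protein before writing that. Desialylation abolishes M1V's fucose advantage, probably because core fucose acts by repositioning the sialylated tips. Equal ratios are therefore expected even though the fucose remains.

Run untreated and digested aliquots at the same elastase dose in at least three independent experiments. For resolved pairs differing only by one fucose (146 Da), divide the fucosylated form's complex-to-free ratio by its partner's. Expect a value above one untreated and near one digested. Only the untreated value speaks to serum protein, so limit your present conclusion to desialylated M1V.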